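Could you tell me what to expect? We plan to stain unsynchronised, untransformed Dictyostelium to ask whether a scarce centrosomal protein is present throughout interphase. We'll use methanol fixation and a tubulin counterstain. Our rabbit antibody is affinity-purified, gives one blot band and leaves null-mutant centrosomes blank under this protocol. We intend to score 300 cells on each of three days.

Claims of constant residence can be treacherous. Surplus protein may outstay its normal controls, so overexpressed fusions can make visitors appear permanent. A single-band antibody might seem to confirm this while actually binding a permanent component of similar size. When those are the only evidence, timing needs a filmed knock-in.

The first error requires extra protein, and your cells have none. The second requires a centrosomal target other than your protein, which would still stain in the null mutant. Yours is blank, so the staining is good evidence.

Go ahead as planned. If the protein stays throughout interphase, expect a spot at the microtubule focus in nearly every interphase cell. If it visits only around mitosis, expect few positives, concentrated among dividing cells. Score interphase and mitotic cells separately, and report the fractions for each day.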